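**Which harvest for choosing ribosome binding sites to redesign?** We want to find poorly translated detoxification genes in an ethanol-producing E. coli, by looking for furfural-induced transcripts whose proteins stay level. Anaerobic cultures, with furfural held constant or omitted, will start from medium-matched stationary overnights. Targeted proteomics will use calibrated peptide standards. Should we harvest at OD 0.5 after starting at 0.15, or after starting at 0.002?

**Best answer**

Many would fear that the assay flattens protein ratios, but your calibrated standards address that. The options really differ in how much of the organism's past remains at sampling, and provisions laid down earlier can distort a short test. Predatory bugs largely ignore inferior prey between rich meals, probably living off what they have already eaten.

Your provisions are stable enzymes. The heavy inoculum contributes 30% of harvested biomass, and the light one 0.4%. Oddly, the untreated overnight can be the better stocked: its acetaldehyde induces detoxification genes, while the treated overnight can clear furfural and ease off. You could end up redesigning sites that work perfectly well.

With under two doublings, induced mRNA and level protein may mean that the control inherited the enzyme. That explanation is tentative, but matched media don't eliminate it, and neither does finding no classic stationary-phase genes among your hits. Start at 0.002, giving about eight doublings, enough to bring a twentyfold starting level within 10% of baseline. Measure candidates in both inocula, and pursue only those whose gaps inheritance cannot explain.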